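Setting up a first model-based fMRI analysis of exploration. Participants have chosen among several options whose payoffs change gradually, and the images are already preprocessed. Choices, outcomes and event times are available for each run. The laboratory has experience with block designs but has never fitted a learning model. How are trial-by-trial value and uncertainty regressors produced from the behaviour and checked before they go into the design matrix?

The regressors come from fitting a learning model to the choices, then replaying each participant's actual choices and outcomes through it. A Kalman filter is the best starting point because it tracks both a mean and a variance for every option, with variance shrinking when the option is sampled and growing otherwise. Pair it with a softmax rule containing value, uncertainty and previous-choice terms. A delta rule is simpler, but supplies no uncertainty.

Fit hierarchically, for example in Stan, resetting beliefs between runs only if the payoffs reset. Generate regressors from the group-level learning parameters, since individual estimates are noisy. On each trial, save the chosen option's mean and standard deviation before the update, plus the prediction error. Saving them after the update is an easy mistake that leaks the outcome into the decision regressor.

Check the behavioural model first. It should predict held-out choices better than simpler versions, recover known parameters from about 100 simulated participants, and reproduce observed switch rates when playing the task itself. Then plot several participants' traces. Values should follow payoffs, and each option's uncertainty should form a sawtooth. If regressors from different plausible parameters correlate above about 0.9, imprecise fitting matters little.

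In the design matrix, use one event at option onset, parametrically modulated by value and uncertainty, and another at feedback, modulated by prediction error. Mean-centre the modulators within each run, then convolve with the haemodynamic response. Account for response time, missed trials and motion. In SPM, turn off serial orthogonalisation, which otherwise gives shared variance to the first modulator.

Finally, inspect the convolved columns before looking at any brain maps. Value and uncertainty often correlate negatively because good options get sampled more, and variance inflation factors above about 5 deserve attention. If the two cannot be separated, test them jointly with an F contrast, or compare exploratory choices with choices of the highest-valued option, which is closer to a familiar condition contrast.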